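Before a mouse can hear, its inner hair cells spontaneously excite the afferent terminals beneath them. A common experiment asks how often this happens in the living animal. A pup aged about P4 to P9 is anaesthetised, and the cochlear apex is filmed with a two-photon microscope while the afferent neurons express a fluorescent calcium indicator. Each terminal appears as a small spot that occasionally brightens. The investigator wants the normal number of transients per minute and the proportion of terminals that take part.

The result depends above all on labelling. Use Snap25-GCaMP6s mice, or Cre-dependent GCaMP6f with NeuroD1-Cre. Injecting AAV9-syn-jGCaMP8f at P1–P2 offers a newer sensor, but can leave you counting roughly a tenth as many events, even at high titre. The likely reason is weak expression. A small, dim terminal supplies so few photons that modest transients vanish into noise. Dividing by the number of labelled terminals cannot restore them, and positive immunostaining does not establish live brightness.

The evidence is thin, and expression has not been separated from indicator or mouse line, so test any vector against a transgenic reference. Until then, reserve virus for large contrasts between identically injected groups, and treat its rates as lower bounds.

With suitable animals, proceed as follows.

1. Open the apical bone, sparing the membranes that seal the cochlear duct. Rupture enlarges and prolongs the supporting-cell calcium waves that synchronise hair cells.
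2. Film each field for at least five minutes, including both the busier pillar side and the quieter modiolar side.
3. Replace frames defocused by breathing to preserve timing, correct lateral drift, and interpolate traces across the gaps.
4. Segment the mean image by top-hat filtering and Voronoi-Otsu labelling. Assign terminals to the nearest hair cell, settling doubtful cases by trace correlation.
5. Calculate ΔF/F0 = (F − F0)/F0, where F0 is baseline fluorescence. Accept peaks above twice the trace's standard deviation that last over 200 ms at half maximum.
6. Divide counts by recording time. For hair cell rates, pool each cell's terminals and merge peaks within one second.
7. Report the active fraction of visible terminals with the recording duration.

Expect around four terminals per hair cell in one plane and one or two pooled transients per minute. If rates are several times lower, plot them against baseline brightness and noise to look for missed events. Transgenics may also miss some, and transients are not individual spikes.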